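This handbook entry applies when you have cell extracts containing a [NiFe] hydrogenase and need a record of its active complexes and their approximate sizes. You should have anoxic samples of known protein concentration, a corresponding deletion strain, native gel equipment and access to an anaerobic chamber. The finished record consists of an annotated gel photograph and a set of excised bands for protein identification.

1. Run duplicate chilled, anoxic Blue Native gels, including the deletion strain to identify unrelated staining. Load equally, using 200–400 µg per lane for scarce enzymes.
2. Inside the chamber, seal one gel in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen, because oxygen interferes with both enzyme and dye.
3. Flush with 100% H2 at a safely vented station and keep that atmosphere throughout. This step matters most. Hydrogen is the substrate and helps reactivate oxidized enzyme, and the chamber's few percent can leave even a major complex unstained.
4. Photograph without opening until no new bands appear, so that slow forms are counted.
5. Stain the duplicate under chamber gas with identical dye and timing, solely for comparison. The evidence comes from one enzyme, and this shows whether yours is affected.
6. Record the apparent mass of every band absent from the deletion, then excise it for mass spectrometry. Treat compositions as provisional, because complexes can migrate together or fragment during electrophoresis.
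7. Report the gas used, since activity under pure hydrogen does not establish activity at physiological pressures.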